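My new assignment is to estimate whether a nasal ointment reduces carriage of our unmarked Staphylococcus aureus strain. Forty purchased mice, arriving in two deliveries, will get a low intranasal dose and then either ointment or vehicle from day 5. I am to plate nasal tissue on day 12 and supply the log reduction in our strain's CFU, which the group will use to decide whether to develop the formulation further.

The reduction only means what the group wants if the colonies are ours. Purchased mice can yield a different S. aureus strain with no detectable inoculum, even with the same multilocus sequence type. This is known for low-dose JE2 in female BALB/c mice, and I cannot assume our combination is safe. Probably a resident keeps the inoculum out. I could end up measuring the ointment against the wrong strain, so identity comes first.

1. I will culture noses and feces from both deliveries before inoculation, saving all isolates and a sample of each inoculum. One clean delivery says little about the next.
2. If carriers appear, I will try excluding their cages or housing them apart. I will balance treatments within each delivery.
3. I will keep sham-inoculated mice from each delivery in separate cages, because the screen can miss carriage.
4. I will sequence the spa repeat region of 14 random endpoint colonies per mouse, or all of them if fewer grow. Verified stock, inocula, and baseline and control isolates will be typed alongside. The chance of missing a strain at frequency f in n colonies is (1 − f)^n, so 14 catch a 20% minority about 95% of the time. Rarer cells can go unnoticed.
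5. I will accept colonies as ours when they match and that type is absent from baseline cultures and controls. A returning baseline type points to prior carriage, while a new one may mean missed carriage or contamination. If spa types are shared or baseline status is unknown, I will compare whole genomes.
6. I will multiply each total count by the matching fraction. If half the colonies matched, 6,000 CFU would become 3,000. No matches means undetected, which is weaker than eradicated.

I will calculate the reduction from these corrected burdens, and make no efficacy claim for our strain unless the vehicle group demonstrably carries it.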